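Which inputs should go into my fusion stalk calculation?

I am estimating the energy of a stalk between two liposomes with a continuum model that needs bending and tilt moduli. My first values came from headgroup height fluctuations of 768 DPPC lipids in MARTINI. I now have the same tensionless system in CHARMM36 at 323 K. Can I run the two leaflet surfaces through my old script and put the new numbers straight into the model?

Those numbers would leave your stalk energy poorly constrained. Switching force fields lowers qd, the wavevector where the leaflets cease moving in step, from roughly 1.1 to 0.82 nm⁻¹. Only modes under 0.9qd belong in the fit. Your 15.6 nm box now offers just two magnitudes, 0.40 and 0.57 nm⁻¹, and you need at least four. Only a wider membrane provides them.

Simulate about 1,800 lipids (side L ≈ 24 nm), allowing considerably more than half a microsecond if you want the bending modulus κ near 5% precision. Take the cross-spectrum C = Re⟨h₊h₋*⟩ of the Fourier-transformed phosphorus surfaces, then fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] with all three parameters free. That size is only lightly tested, so make sure four magnitudes survive your updated cutoff.

The tilt modulus κθ trades off against qd in DPPC. Refit over different ranges, compare equal-magnitude modes, and calculate the stalk energy for each resulting pair of moduli. Do not tune toward your earlier values, because MARTINI's κθ is about twice the atomistic one.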